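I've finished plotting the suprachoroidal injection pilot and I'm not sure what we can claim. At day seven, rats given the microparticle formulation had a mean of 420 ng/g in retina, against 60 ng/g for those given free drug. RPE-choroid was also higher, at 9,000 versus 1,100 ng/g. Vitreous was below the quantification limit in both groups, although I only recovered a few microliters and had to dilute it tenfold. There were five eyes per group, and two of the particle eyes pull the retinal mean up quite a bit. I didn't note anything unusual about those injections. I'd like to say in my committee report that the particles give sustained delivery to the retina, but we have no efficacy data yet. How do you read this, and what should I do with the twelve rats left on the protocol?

You can claim higher day-seven RPE-choroid levels, but sustained retinal delivery is unproven. Retina is about 5% of RPE-choroid in both groups, which fits either dissection carryover or real partitioning. The assay also counts unreleased drug, and the diluted vitreous tells you little.

1. Plot each retina against its own choroid, and check the two high samples for pigment or particles.
2. Use two rats to measure carryover, harvesting immediately after particle injection.
3. If carryover is low, use five per formulation at day 14, measuring retinal drug, pigment and ideally target engagement. If it's high, improve the dissection first. Try sampling vitreous in situ, then fixing the eye in 10% formalin for 90 minutes, which helps the retina lift off cleanly. Your particles might leak drug during fixation, so first check release in formalin and posterior segment recovery against fresh eyes.

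For the committee, show individual eyes and write, "Microparticles gave higher mean RPE-choroid concentrations at day seven; retinal exposure remains to be confirmed."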